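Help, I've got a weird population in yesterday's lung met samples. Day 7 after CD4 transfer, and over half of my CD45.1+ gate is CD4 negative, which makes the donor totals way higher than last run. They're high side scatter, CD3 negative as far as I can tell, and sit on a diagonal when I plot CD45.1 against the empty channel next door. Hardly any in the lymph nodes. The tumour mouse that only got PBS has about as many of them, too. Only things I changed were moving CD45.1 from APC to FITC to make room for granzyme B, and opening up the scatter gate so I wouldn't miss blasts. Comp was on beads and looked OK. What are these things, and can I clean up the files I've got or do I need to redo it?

These are almost certainly autofluorescent host myeloid cells, mostly alveolar macrophages and perhaps eosinophils. They glow in the FITC channel, and your wider scatter gate let them in. The PBS mouse shows they aren't donor cells, and bead compensation doesn't correct autofluorescence.

You can very likely rescue the files. After your live singlet gates, plot CD45.1 against the empty channel and exclude the diagonal. Then gate CD3+ cells and set the CD45.1 boundary using the PBS lung, which should now have almost no donor events. Split by CD4 only afterwards, because real CD3+ donors in lung metastases can lack CD4 and be rich in granzyme B. Backgate onto scatter to check you've kept the blasts, apply the same gates throughout and recalculate the totals. Reanalyse the previous run with equivalent gates before comparing, and redo the granzyme B figures too, since the myeloid cells will have distorted them.

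I'd only repeat it if real donor cells overlap the diagonal or the PBS background remains substantial relative to your donor counts.

Next time, put CD45.1 back on APC and granzyme B on PE or BV421, if available. Keep the empty channel, use Fc block, and consider a dump channel with Siglec-F, F4/80 and Ly6G. CD11b alone would miss alveolar macrophages, which express little of it. An unstained tumour-bearing lung sample will show you exactly where they sit.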